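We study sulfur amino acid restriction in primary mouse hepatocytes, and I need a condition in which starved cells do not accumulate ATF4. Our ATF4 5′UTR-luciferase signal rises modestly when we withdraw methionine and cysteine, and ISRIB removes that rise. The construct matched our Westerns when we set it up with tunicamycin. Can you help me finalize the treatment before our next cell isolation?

Choose the treatment by blotting endogenous ATF4 in starved hepatocytes. With these amino acids missing, ISRIB can erase a weak reporter response and still leave ATF4 protein elevated, even though the assays agree under ER stress. The evidence is limited to HEK293T cells at one dose, and sampling times may contribute, so check your own cells as follows.

1. Prepare replicate fed, starved and tunicamycin-treated wells, each with vehicle or ISRIB. Harvest for luciferase and Westerns together.
2. Inspect fold induction before rescaling anything. Losing a rise barely larger than the well-to-well scatter tells you little.
3. For each assay and stress, divide the drop caused by ISRIB by the rise caused by stress alone. Keep these fractions separate, and judge the treatment by the Western.
4. If ATF4 remains above the fed level while the tunicamycin response is blocked, the compound is active. Titrate it to see whether inhibition levels off.

If the band plateaus above the fed level, describe the condition as partial ATF4 suppression, whatever the luminescence says.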